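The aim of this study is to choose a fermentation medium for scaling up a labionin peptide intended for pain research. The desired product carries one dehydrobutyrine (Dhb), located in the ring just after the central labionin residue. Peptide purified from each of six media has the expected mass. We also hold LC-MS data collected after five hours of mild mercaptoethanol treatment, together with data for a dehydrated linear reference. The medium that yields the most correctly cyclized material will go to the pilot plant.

Media will not be penalized for high adduct levels. Labionin can activate the adjoining Dhb, probably through distortion, so correct product may become mostly labeled while the linear reference stays untouched. Counting adduct as leftover dehydroalanine could therefore eliminate the best medium.

We will instead confirm that iodoacetamide adds nothing and that fragmentation within the ring is suppressed. We will then hydrolyze and derivatize each sample, separate labionin from lanthionine by LC-MS, and rank media by labionin yield. Because evidence for activation is limited to one scaffold, we will check labeling of verified product at one and five hours.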